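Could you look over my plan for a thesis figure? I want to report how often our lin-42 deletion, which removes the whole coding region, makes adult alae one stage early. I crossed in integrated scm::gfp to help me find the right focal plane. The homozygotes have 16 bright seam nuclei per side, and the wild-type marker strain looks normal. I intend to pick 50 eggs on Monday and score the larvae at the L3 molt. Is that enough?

The scm::gfp in your strain matters more than the number of eggs. This multicopy reporter can take a lin-42 null from nearly always making precocious alae to almost never making them. Neither of your checks would reveal that. Suppressed mutants still have 16 seam cells, and wild-type worms have no early alae to lose.

Build the figure this way.

1. Go back to the deletion strain from before the cross and make it your baseline. Alae are visible by DIC without any fluorescence.

2. Grow it alongside the marked strain, hatching eggs onto food at low density. Starvation weakens lin-42 phenotypes too.

3. Pick many more eggs. Around three quarters of nulls arrest as young larvae, so 50 would leave about a dozen. Plate more than four times the number you want to score.

4. Follow several individuals through their molts to confirm that vulval invagination identifies the L3 molt, and use that landmark for both strains.

5. Classify each animal's alae as absent, partial or complete. Compare the strains by Fisher's exact test, once for any alae and once for complete alae. About 20 per strain will expose a large loss, while estimating a fraction near one half to within ten percentage points takes about 100.

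6. If the strains differ, report alae from the unmarked one and keep the GFP strain for cell counts. If you want a focusing aid, try elt-5::his-24::mCherry, which appears to spare the phenotype, and put it through the same comparison.

The evidence for this interference is limited to alae in one null allele, so your own side-by-side scoring should decide the matter for your deletion. State in the legend which strain supplied each measurement, and confirm any later claim of rescue or suppression in animals without the reporter.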